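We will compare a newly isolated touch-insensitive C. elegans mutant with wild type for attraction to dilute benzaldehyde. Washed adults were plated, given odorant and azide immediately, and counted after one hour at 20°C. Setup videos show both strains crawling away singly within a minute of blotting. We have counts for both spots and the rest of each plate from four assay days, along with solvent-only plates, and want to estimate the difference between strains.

The existing counts will be analyzed as collected. Presenting odor immediately becomes a problem when washing leaves one strain in clumps, as it does for about 15 minutes with mec-4. That strain then begins navigating after the odor has spread and partly evaporated, and all strains need time to disperse before it is applied. Here the videos show that both strains separated within a minute. They met the same fresh gradient, so there is no unequal start to correct and no reason to repeat the assays with a waiting period.

For each plate, we will compute (odor − control)/(odor + control) from paralyzed worms in equal areas around the spots. We will list the fraction trapped beside each value, since an index built on few animals is unreliable, and verify that the solvent-only plates lie near zero.

The plate will be the unit of replication, with assay day as a blocking factor. We will report the mutant minus wild-type difference with a two-sided 95% confidence interval.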